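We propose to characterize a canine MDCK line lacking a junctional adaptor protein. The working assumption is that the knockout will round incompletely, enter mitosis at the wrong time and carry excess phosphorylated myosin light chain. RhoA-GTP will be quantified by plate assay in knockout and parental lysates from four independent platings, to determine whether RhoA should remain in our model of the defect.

Measure RhoA activity in G2-enriched, G1/S-enriched and asynchronous cultures, and contrast knockout with parental separately in each. The reason comes from cultured Rac1-null mouse collecting duct cells, where asynchronous lysates appear normal despite high phospho-myosin, but activity is elevated following RO-3306 arrest. That pattern is unproven in MDCK cells, so the mouse conditions serve as a starting point, subject to verification of the arrest.

G2 samples will receive 2 µM RO-3306 for 20 hours and be lysed immediately, before the lines can drift into different phases. G1/S samples will receive two 18-hour exposures to 2 mM thymidine around a 9-hour release.

A G2 pair will enter the analysis only if parallel wells show equal enrichment by DNA content and cyclin B1, with phospho-histone H3 no greater in the knockout. If enrichment is poor, we will adjust the block for this line and repeat it.

Ratios will be reported by condition, with plating as the replicate. RhoA will stay in the model at least until a valid G2 comparison is complete.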